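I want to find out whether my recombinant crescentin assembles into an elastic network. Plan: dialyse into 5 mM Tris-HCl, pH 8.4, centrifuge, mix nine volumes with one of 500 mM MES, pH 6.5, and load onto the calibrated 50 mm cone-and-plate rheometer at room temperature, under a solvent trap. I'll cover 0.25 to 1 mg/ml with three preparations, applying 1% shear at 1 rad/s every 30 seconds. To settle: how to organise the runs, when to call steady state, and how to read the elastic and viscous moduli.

Run a fresh time course for each concentration and preparation, call steady state when the elastic modulus (G′) levels off, and read a plateau with G′ well above the viscous modulus (G″) as an elastic network.

**Runs.** Use 0.25, 0.5, 0.75 and 1 mg/ml from each preparation, in shuffled order, measuring protein concentration after centrifugation. The pH drop starts assembly, so mix immediately before loading and keep that delay constant. Treat each preparation as one replicate.

**Steady state.** A reasonable working rule is less than 5% change in G′ over ten minutes, sustained for a further ten. Average the final ten minutes. Then sweep frequency, and sweep strain last, since large strains can break the network. The strain sweep also confirms that 1% lies in the linear range.

**Reading the moduli.** G′ measures energy stored and G″ energy dissipated. Report both, along with the phase angle, whose tangent is G″/G′. Angles near 90° indicate a liquid, those below 45° indicate mainly elastic behaviour, and around 10° indicates a strongly solid-like material. A network should show G′ climbing after mixing, increasing with concentration and depending only weakly on frequency.

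**Why the elasticity can be assigned to crescentin.** For the buffer to contribute stiffness, it would need to contain something that forms a stress-bearing structure. The final mixture is just 50 mM MES and 4.5 mM Tris, which behaves essentially like water. At 1 rad/s its G″ is roughly 0.001 Pa and its G′ is effectively zero, so it would register only instrument noise. Even a soft network of 1 Pa is about a thousand times that viscous signal, and the buffer is identical at every protein concentration. No buffer correction is needed, and the plateau values can be plotted directly against concentration.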